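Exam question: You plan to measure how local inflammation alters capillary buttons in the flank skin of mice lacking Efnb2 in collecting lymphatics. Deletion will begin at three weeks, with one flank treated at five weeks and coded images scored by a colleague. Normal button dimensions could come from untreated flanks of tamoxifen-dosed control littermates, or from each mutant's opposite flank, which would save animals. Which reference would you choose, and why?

Model answer: Observer bias is an obvious risk in junction scoring, but the images are coded.

The deciding issue is that one proposed reference, although neither treated nor genetically altered, relies on altered vessels for its outflow. A tissue in that position can change before the experimental treatment ever starts, and pairing within an animal cannot reveal a change common to both sides.

Both flanks of a mutant drain through Efnb2-deficient collectors. If its resting buttons are already disordered, the opposite flank would give a false picture of normality. The total departure from normal would be underestimated, and one might wrongly conclude that capillaries suffer only when inflamed.

No inflammation is needed in juvenile ear skin, where collector disruption disorganizes the buttons of genetically spared capillaries within two weeks. The cause is probably compromised flow. Flank skin should be suspected of the same behaviour if its collectors are severely affected. For the same reason, capillary defects following pan-lymphatic deletion would not by themselves show a cell-autonomous function.

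I would therefore choose the littermates. I would verify targeting with a reporter, identify capillaries by blind ends and position, and establish control ranges for button length, spacing and orientation. I would then compare untreated mutant flanks with those ranges, per mouse, before attributing any further change to inflammation.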